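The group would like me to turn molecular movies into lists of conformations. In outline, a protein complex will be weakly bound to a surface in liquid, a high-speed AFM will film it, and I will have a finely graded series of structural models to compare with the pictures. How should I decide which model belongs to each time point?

"Time point" is misleading, now that I think about it. Each scan line has its own time, and a weakly bound complex keeps moving. For a simulated membrane protein complex, that strips best-correlation fitting of more than half its exact-state accuracy. I should treat our protein as exposed to the same risk.

My default is a network that both classifies and denoises. I would cluster a simulated transition, render the states, and make noisy twins by jittering position, tilt and rotation line by line. The jitter must reach as far as our real distortion, or accuracy suffers, sharply so for a large overshoot. The loss is cross-entropy plus 100 times the mean squared error.

Since this costs over a month on a new system, I will first fit a few hundred labeled synthetic frames, with and without matched jitter. Static fitting stays only if our distinctions hold up. With such finely graded models, I expect adjacent ones to get swapped. On seeing that, I will train, test on held-out trajectories and real samples in two known states, and let the network name each state before I fit orientation to the cleaned image.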